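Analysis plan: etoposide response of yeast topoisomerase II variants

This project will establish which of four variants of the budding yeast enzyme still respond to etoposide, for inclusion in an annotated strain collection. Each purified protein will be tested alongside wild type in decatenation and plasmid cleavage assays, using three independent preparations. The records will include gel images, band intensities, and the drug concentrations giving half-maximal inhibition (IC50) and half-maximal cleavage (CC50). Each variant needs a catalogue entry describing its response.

The primary outcome will be net maximal cleavage relative to wild type. Half-maximal concentrations cannot establish sensitivity, because a variant that traps hardly any cleavage complexes can retain its IC50 and even show a lower CC50.

We will match enzyme and DNA concentrations, verify drug-free activity, and titrate to saturation. Linear plasmid will be expressed as a percentage of input DNA, without rescaling curves to their own maxima. We will fit cleavage = baseline + A × c^h / (CC50^h + c^h), where c is drug concentration, h is the Hill slope, and A is the plateau above that enzyme's own drug-free baseline. We will report A(variant)/A(wild type) with uncertainty across preparations, and flag CC50 as unreliable when A is small.

A sensitive entry will require preserved plateau and potency. A markedly lower plateau or higher CC50 will support resistance. No cutoff is validated, so modest losses will be listed as partial responses. Because the supporting evidence comes from a few bacterial enzymes, we will check the entries in otherwise identical yeast strains.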